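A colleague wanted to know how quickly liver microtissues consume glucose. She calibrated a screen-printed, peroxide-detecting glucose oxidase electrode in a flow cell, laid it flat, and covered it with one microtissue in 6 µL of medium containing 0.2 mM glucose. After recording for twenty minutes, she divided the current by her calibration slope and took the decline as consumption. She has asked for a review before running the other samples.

First repeat the recording with an enzyme-free, hydrogel-coated electrode alongside, and include tissue-free drops. The sensor detects peroxide, which can accumulate in still liquid and hide consumption. If the enzyme-free current stays small and the blanks read correctly after evaporation correction, her calculation is reasonable.

If peroxide is substantial, record for hours, multiply background-subtracted current by the fraction of volume remaining, and fit a·exp(−kP·t) + c·exp(−kt). Measure the clearance constant kP separately in still, peroxide-only solution. The tissue's rate constant is approximately k − S/(F·V0), using calibration slope S, Faraday's constant F, and starting volume V0.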